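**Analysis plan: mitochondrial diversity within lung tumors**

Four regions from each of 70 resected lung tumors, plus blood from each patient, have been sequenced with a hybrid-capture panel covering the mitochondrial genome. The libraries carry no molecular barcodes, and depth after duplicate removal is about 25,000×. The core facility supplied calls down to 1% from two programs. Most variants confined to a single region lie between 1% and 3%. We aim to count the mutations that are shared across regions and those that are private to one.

**Rationale.** The private count depends chiefly on the minimum read fraction. Capture gives precise fractions, but it measures systematic error just as precisely. An error hovering around 1% can pass in one region and fail in the others and in blood, making it look private. It can also satisfy both programs and appear on both strands. Tallying the supplied calls could therefore greatly exaggerate diversity.

**Step 1: Define reference calls.** These must be found by both programs, exceed 5% in a region, stay under 1% in blood and have two or more supporting reads per strand. Positions 513–525 and 3105–3109 will be masked. Each mutation will enter the reference once per patient.

**Step 2: Establish their spectrum.** Substitutions will be displayed by strand and trinucleotide context. We expect C>T to predominate on the heavy strand and T>C on the light strand. The control region, where this asymmetry reverses, will be displayed separately.

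**Step 3: Examine weaker calls.** Pooling patients, we will produce matching displays for 1–2%, 2–3% and 3–5%. Excess T>G with diminished asymmetry is the main warning. Evidence for that signature is limited and capture may bring other errors, so we will inspect all transversions, including oxidative C>A.

**Step 4: Gauge the problem.** For a suspect substitution with share p in a band and r in the reference, (p − r)/(1 − r) gives a rough floor on the false fraction. It presumes that the real spectrum does not vary with heteroplasmy.

**Step 5: Set the cutoff.** It will stay at 5% unless each band to be admitted resembles the reference. Burden and sites recurring across patients will be checked against independent lung cohorts.

**Step 6: Count and report.** Accepted mutations will be classed as shared or private at that cutoff, noting that a private mutation may exist at lower levels elsewhere. Bands with abnormal spectra will be listed as unresolved and will support no extrapolation. Any claim about them will require testing a subset in fresh, error-corrected libraries.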